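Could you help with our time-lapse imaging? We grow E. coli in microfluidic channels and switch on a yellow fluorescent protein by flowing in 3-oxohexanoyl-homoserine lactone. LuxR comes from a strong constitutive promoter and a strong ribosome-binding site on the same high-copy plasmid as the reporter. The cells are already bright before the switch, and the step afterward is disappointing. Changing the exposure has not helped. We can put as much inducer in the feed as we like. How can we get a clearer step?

What stands out is that LuxR has high copy number, strong transcription and strong translation all at once. That much activator can switch on the reporter unaided and even suppress induced brightness. Exposure scales both states together, so it cannot improve their ratio.

First, image a luxR knockout. If it still glows, investigate readthrough or the reporter promoter. If it goes dark, put luxR behind BBa_B0033, which gives nominally a hundredth of the translation of BBa_B0034. Make an even weaker version with a poor start codon too, and leave the reporter alone.

Run both beside your original through a range of feed concentrations. Fit Hill curves to steady, background-subtracted cell intensities, checking the baselines against nonfluorescent cells. Expect darker starting cells and perhaps brighter induced ones.

You will lose some sensitivity, which your feed can cover. Supply at least EC50 × 19^(1/h), where EC50 is the fitted midpoint and h is the Hill coefficient, and keep the version with the best on/off ratio. This behavior is known from the related activator BjaR, so your titration must confirm it for LuxR.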